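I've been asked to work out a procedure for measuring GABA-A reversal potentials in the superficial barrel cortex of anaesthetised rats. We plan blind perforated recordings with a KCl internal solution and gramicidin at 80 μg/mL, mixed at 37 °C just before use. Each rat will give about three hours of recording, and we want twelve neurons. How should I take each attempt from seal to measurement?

The obvious worry is that pipette chloride will distort the reversal potential, but gramicidin pores don't pass chloride, so an intact patch takes care of that.

What I haven't settled is when to give up on an attempt, with every attempt drawing on the same few hours. It's tempting to borrow a limit from a more familiar preparation. But if successes come much sooner in the new one, the extra allowance goes almost entirely to failures.

I would be borrowing the 30–60 minutes used in slices. In living mouse cortex, this solution brings usable patches below 100 MΩ series resistance within about 10 minutes, and those that miss that mark reportedly never become usable. If rats are similar, each failure would cost me an unnecessary 20–50 minutes, and three could swallow the session. That is only a suspicion, since the mouse rule rests on one laboratory's experience and the reason for the speed is unknown.

So I'll start a timer at gigaseal, apply −10 mV steps, and log resistance every 30 seconds, plotting failures as well as successes. Recording begins once it levels off below 100 MΩ. In the first rats I'll follow a few slow patches beyond 10 minutes, to see whether any become usable. If most attempts fail, I'll remake the solution before blaming the time limit. Unless the slow patches deliver, my rule will be to withdraw anything above 100 MΩ at 10 minutes and take a new pipette.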